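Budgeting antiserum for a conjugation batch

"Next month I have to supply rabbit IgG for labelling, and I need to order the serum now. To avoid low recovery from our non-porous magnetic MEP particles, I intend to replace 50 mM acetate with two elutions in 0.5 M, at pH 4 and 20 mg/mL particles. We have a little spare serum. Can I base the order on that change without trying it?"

No, because the outcome varies from lab to lab.

1. Load particles with the spare serum and elute matched portions at both strengths, keeping pH 4 and 20 mg/mL. One pass should free about three-quarters with 0.5 M, against under a fifth with 50 mM.
2. Assay IgG specifically and check purity, since strong acetate carries more albumin along.
3. If 50 mM is inadequate, elute twice with 0.5 M, as the repeat collects more.
4. Size the order by dividing the IgG required by your measured yield per millilitre of serum.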